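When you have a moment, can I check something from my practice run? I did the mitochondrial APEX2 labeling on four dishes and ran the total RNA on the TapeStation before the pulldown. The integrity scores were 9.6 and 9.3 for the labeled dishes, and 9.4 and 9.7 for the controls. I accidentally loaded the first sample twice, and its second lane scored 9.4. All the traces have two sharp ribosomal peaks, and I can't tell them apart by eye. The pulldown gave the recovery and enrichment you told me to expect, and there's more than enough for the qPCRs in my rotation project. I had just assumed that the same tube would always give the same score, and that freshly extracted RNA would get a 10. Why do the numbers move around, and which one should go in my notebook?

That's ordinary measurement variation, and your RNA is excellent. The software calculates each score from the trace, so tiny differences in loading, staining and baseline can shift the same tube by a few tenths. Your duplicate lanes differ by 0.2, which shows this nicely.

Fresh RNA often scores below 10, since both cells and extraction contribute a few fragments. Anything above about 8 is comfortably good for this work.

Write down all the readings, with the first sample as "RINe 9.6 (repeat lane 9.4, same tube)", and count it as one sample. Save the traces with the entry and go ahead with your qPCRs.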